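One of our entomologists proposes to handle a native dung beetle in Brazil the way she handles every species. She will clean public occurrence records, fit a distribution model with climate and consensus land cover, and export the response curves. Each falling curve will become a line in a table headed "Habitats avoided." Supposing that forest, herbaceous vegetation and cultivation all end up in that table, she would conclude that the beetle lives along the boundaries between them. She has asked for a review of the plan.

The fitting can go ahead, but the table asks too much of the curves. Consensus scores depend on agreement among source maps as well as on cover. Three falling curves could thus point to pixels that the maps dispute, without revealing anything about boundaries.

Declines across contrasting classes are the usual result in MaxEnt models of invasive herbs and shrubs in Southeast Asia, going by inspection of curves and maps alone. Whether Brazilian beetles behave likewise is unsettled, and she should presume neither answer.

She should first look at the marginal curves for influential classes, starting above 5% permutation importance. The essential addition is a map: remove open water, give every pixel the largest of its class scores, and display the result alongside suitability. She can then see by eye whether suitable sites cluster where no class scores high. Such overlap would not prove misclassification, since both maps derive from the same layers.

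I recommend retitling the table "Modelled responses" and adding the paired maps. If suitable sites cluster at low maxima, she should drop the boundary conclusion and report high suitability in uncertain or mixed cover.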